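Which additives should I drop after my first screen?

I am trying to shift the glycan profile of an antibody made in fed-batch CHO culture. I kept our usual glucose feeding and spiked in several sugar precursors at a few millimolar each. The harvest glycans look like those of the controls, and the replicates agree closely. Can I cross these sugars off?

Best answer: Not yet. Sugars that seem inactive on top of full glucose can work when they replace much of it, and close replicates cannot reveal that. At every feed, give f × S of test sugar and (1 − f) × S of glucose, where S is your usual glucose mass. Try f = 0.08, 0.17, 0.33 and 0.67, watching residual glucose and titer. Results differ between labs, and dose or timing could matter rather than ratio, so also run identical doses and schedules on top of full glucose.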